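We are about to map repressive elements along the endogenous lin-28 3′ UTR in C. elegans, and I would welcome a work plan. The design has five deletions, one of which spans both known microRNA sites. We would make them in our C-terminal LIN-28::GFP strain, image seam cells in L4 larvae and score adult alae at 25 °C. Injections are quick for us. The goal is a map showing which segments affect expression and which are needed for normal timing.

Build each of the five deletions twice, once in the GFP strain and once in untagged worms. Your present design would mislabel at least one segment. Removing both microRNA sites retards untagged animals, whereas animals with the C-terminal fusion show no apparent defect despite four- to fivefold more late larval fluorescence. Inspecting the tagged parent won't alert you, since both its development and its protein levels on a western blot look normal.

First, sequence the edits to confirm that each pair has the same endpoints. Maintain the ten mutants and both parents together at 25 °C.

Second, make the expression map from the tagged lines. Image L4 seam cells with constant settings, subtract background, and divide each mutant's mean by the tagged parent's mean.

Third, measure lin-28 mRNA by RT-qPCR, expressing every mutant relative to its own parent. The imaging describes the fusion alone, and similar mRNA changes within a pair show that the edit affects the transcript comparably in both backgrounds.

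Fourth, compare mature let-7 between stage-matched parents. It is directly repressed by LIN-28, and its higher level in the tagged strain reveals slightly reduced net activity. A shift well short of a doubling still counts.

Fifth, score alae blind in all twelve strains, and make the timing map from the untagged lines. A segment whose loss affects only untagged worms belongs on that map as required.

You may be tempted to drop the untagged lines if a very strong genotype looks equally bad in both backgrounds. Keep them. When loss of a parallel repressor is added to the site deletion, fluorescence climbs nearly twentyfold and the backgrounds agree, even though they disagree for the site deletion alone. Agreement validates a tag only for that phenotype and for alleles at least as strong as the one compared.

Prepare both injection sets, and report tagged fluorescence beside untagged alae scores for every segment.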